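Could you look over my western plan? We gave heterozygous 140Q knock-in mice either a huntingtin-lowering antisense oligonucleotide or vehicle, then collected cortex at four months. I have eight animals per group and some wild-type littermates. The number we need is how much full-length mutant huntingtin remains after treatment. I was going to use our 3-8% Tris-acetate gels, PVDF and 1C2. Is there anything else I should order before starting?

Your readout is the full-length protein, and your supplies suit it. Trouble arises when blotting exon 1-sized mutant huntingtin at endogenous levels. That fragment can be missed by 1C2 and lost on PVDF, which favors mEM48 and nitrocellulose, although laboratories report mixed results and anyone measuring it should check locally. Full-length mutant huntingtin is detected by 1C2 and stays visible on PVDF, so go ahead as planned.

1. Homogenize the cortex on ice in RIPA buffer with protease inhibitors. Clarify all samples identically and measure their protein concentrations.

2. Run a dilution series of vehicle lysate. Choose a load and antibody dilution that keep both the starting signal and the expected reduced signal within the linear range.

3. Heat equal amounts in reducing LDS sample buffer at 70 °C for ten minutes. Load treated and vehicle samples together on each Tris-acetate gel, with a wild-type lane, a shared reference lysate and a high molecular weight ladder.

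4. Activate the PVDF in methanol and use a cooled wet transfer suitable for large proteins. Image a total protein stain, checking that transfer is even near the top.

5. Block, incubate with 1C2 overnight at 4 °C, wash, and apply an anti-mouse secondary antibody. Wash again and image without saturation.

6. Identify the mutant band well above the 250 kDa marker, at roughly 350 kDa or higher. It should be clear in vehicle samples and essentially absent from wild type, because 1C2 strongly prefers expanded repeats.

7. Subtract background, normalize to total protein, and use the shared reference to compare gels. Divide each animal's value by the vehicle mean and multiply by 100.

Compare the groups with the mouse as the unit of replication, and report the percentage of full-length mutant huntingtin remaining with its confidence interval.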